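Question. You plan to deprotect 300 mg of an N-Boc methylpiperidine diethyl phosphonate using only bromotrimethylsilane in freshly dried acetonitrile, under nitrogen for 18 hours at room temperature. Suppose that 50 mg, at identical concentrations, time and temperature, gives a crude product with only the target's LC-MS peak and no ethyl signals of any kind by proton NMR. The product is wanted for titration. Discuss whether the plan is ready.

Model answer. Moisture destroying the reagent is the obvious concern, but dry solvent and nitrogen deal with that.

A subtler issue is that a susceptible group is uncovered amid reactive by-products, which can convert the intended compound into a related one. Plant analysts face such unplanned chemistry when unbuffered extraction turns a precursor, arogenate, into extra phenylalanine. In this type of deprotection, released ethyl bromide can alkylate the amine even without base, and mercaptopropyl silica with triethylamine is used to prevent it.

For that to matter, alkylation must be appreciable for this substrate within the reaction time. It would leave ethyl signals and a species 28 mass units heavier. The smaller run has neither, and no purification could have removed them. The plan is therefore ready, and should be run under the same conditions without additives.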